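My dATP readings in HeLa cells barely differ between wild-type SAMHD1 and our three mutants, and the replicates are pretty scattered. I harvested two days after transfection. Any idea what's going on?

My best bet is that untransfected cells are masking the effect. If 40% of cells take up the plasmid and their dATP falls by 80%, the whole dish drops by only about a third, and variable transfection adds scatter. Stain a parallel well for your tag, since a strong western band can come from a minority of cells. Below roughly 70% positive, optimize delivery or enrich with a selectable marker.

Next I'd suspect growth state. dNTPs are several times higher in S phase than in G1, so crowding or transfection toxicity at 48 hours can flatten the differences. Seed for 50 to 70% confluence at harvest, change the medium after transfection, and try collecting at 24 hours.

Extraction could also explain the scatter. Handle a few dishes at a time, rinse quickly with cold PBS, drain fully, and add 1 mL of ice-cold 60% methanol per one to two million cells. Scrape, heat at 95°C for three minutes, spin and dry the supernatant. Normalize to counts from parallel wells, and check that readings sit comfortably above your quantification limit.

To separate these, run untransfected cells, empty vector, wild type and catalytically dead H206A/D207A in triplicate at 24 and 48 hours, with staining and a blot. Also assay one pooled extract several times. Scatter in that pool points to the assay, while scatter among untransfected wells points to culture or extraction. Low dATP with empty vector suggests toxicity, and a fall in untransfected cells by 48 hours suggests crowding.

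If wild type and your mutants all lower dATP relative to the controls, the mutants may simply be active. That would be unsurprising for T592 substitutions. Even allosteric or interface mutants that are inactive when purified keep their catalytic site and can lower dNTPs in cells. This may not hold in every system, so check yours against H206A/D207A at matched expression. Overexpression can hide partial defects, so try five- to tenfold less plasmid, topped up with empty vector. If wild type still barely moves dATP, switch to doxycycline-inducible stable pools, ideally in a knockout background, since HeLa cells have their own SAMHD1.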